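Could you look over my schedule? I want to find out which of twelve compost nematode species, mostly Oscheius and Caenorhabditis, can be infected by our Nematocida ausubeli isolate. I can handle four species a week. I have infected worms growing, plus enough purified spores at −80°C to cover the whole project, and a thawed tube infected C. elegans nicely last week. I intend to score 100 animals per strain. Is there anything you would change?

I would build the schedule around purifying spores from your live cultures and plating them the same day. Frozen spores can lose the ability to infect a barely susceptible species yet still infect C. elegans, so last week's test cannot vouch for your negatives.

Each week, time the larvae of four species to be ready on purification day. Filter worms and eggs out of the preparation, count the spores, and give every species equal doses, keeping the suspension only briefly on ice. Repeat the C. elegans and spore-free controls with each group. Include at least two strains per species and a higher dose, and aim for three rounds with independent preparations.

Incubate at 23°C, score meronts and spores at about 72 hours, and look at negatives again at 120 hours. Log spore age beside the counts. Zero out of 100 means no infection detected, with a 95% upper bound near 3% for that inoculum.

The storage concern rests on very little evidence. You can test it by freezing part of a new preparation and later repeating the same doses on its least susceptible host. Meanwhile, save your tubes for routine C. elegans infections.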